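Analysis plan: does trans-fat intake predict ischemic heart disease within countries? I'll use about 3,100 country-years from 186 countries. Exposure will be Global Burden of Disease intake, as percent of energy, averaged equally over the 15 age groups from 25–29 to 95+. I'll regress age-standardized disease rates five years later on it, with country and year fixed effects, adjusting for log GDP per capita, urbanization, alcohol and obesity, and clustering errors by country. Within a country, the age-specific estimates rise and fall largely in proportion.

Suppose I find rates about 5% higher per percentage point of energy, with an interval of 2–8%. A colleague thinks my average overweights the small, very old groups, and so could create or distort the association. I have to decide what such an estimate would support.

Equal averaging does give the oldest groups much more weight than their population share. To create an association, however, their intake would have to change differently from everyone else's, in a way that tracks later disease. Here the age-specific estimates move largely in proportion, so the equal average is approximately a constant multiple of the population-weighted average within each country. Fixed effects absorb differences in level, and what remains is mostly a rescaling of the slope. If the two averages differed by 10%, for illustration, a 5% estimate would become roughly 4.5% or 5.5%, with its interval scaling alongside. Fixed weights also keep population aging out of the exposure, which suits an age-standardized outcome.

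A more relevant limit is that these intakes are modeled from sparse data, and changes in them may accompany national changes in smoking or cardiac treatment. Country and year effects do not remove such country-specific trends. Their contribution cannot be sized from the information given, but they limit causal interpretation without negating a descriptive association.

The estimate would support the statement that, within countries, estimated trans-fat intake one percentage point of energy higher predicts age-standardized ischemic heart disease rates about 5% higher five years later, with an interval of 2–8%, after the stated adjustments. It would not establish individual risk or the effect of a ban. The colleague's concern is very unlikely to change that reading, so the average can be kept, with a population-weighted version reported as a sensitivity check that should agree closely.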